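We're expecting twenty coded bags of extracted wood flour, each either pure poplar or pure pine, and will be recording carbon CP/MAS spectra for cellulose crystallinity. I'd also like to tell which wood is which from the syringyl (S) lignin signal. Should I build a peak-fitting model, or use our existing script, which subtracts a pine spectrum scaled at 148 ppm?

The script applies one class's reference to another, which can make the two seem too alike. In gene delivery, a dose calibrated on ordinary cells similarly credits cells missing the best receptor with uptake that they lack.

Here, subtraction can cut poplar's syringyl/guaiacyl ratio by about half, probably because pine's own 153 ppm shoulder takes some S with it. Labs disagree on this, so a project reporting ratios should test it against fitting and HSQC.

To mislead you, though, the loss would have to wipe out the distinction between your woods. Pine has essentially no S, and half of poplar's is still plenty. Use the script, and label the bags with a clear remaining 153 ppm peak as poplar.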